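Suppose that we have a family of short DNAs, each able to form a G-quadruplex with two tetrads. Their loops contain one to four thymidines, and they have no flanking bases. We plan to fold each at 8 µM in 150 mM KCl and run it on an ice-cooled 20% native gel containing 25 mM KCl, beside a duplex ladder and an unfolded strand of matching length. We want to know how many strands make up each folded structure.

The usual approach calls fast bands monomers and slow bands dimers, but mobility depends on fold as well as strand number. On this gel, baskets run ahead of 10 bp and clockwise chairs just ahead of 15 bp. Yet DNAs with a central loop of two, between outer loops of three and three or three and four, run slightly behind unfolded DNA despite being mostly monomeric in dilute solution. They land among multimers, at about 15 to 20 bp. Their topology is the likely reason, although association during the run remains possible.

Since two kinds of sample give one position, we need other properties that separate them.

First, multimers protect their imino protons from exchange much longer. Transfer the sample into D2O and follow its imino NMR signals. Two-tetrad monomers lose them all immediately, whereas multimers keep several overnight. A small surviving fraction suggests a mixture.

Second, those protons resonate in different places. In the spectrum taken in ordinary water, look for several peaks above 12.0 ppm from monomers, and for signals mostly below 11.7 ppm from multimers.

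Third, association depends on both DNA and potassium concentration, with potassium usually mattering more. For a mixture, dilute each tenfold, separately, and assign the peaks that gain relative intensity to monomers.

Fourth, multimers tend to equilibrate slowly. Record heating and cooling at 295 nm and 0.2°C per minute. A gap between the curves, called hysteresis, points to multimers.

It follows from the third step that each answer belongs to the concentrations at which it was measured. DNA can form multimers in a 400 µM NMR tube and be mostly monomeric at 8 µM, so neither result overrules the other.

Leave any band at or just behind unfolded DNA unassigned, make these measurements, and report the strand number in solution together with its DNA and potassium concentrations.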